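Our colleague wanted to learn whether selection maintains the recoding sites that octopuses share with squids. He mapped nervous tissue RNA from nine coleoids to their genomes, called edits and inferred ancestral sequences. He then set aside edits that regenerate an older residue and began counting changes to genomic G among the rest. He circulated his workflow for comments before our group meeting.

Most people would start with the same exclusion, but it cannot isolate adaptive editing. An older residue was evidently tolerated, as either hypothesis requires, and his remaining sites may still favor G.

He should reinstate the excluded sites and calculate a lower bound for each lineage. Site selection must be blind to the species being scored. Two others, including one descending from the chosen ancestor, must show editing, and their mean defines strong (over 10%) and weak (under 5%) sites.

Multiplying the strong synonymous count by the weak recoding-to-synonymous ratio gives the most strong recoding sites that could favor A. This presumes that weak sites favor A and that stronger unwanted editing is removed at least as readily. If editability is worthless, the remainder favor G. He should multiply the first class by the background nonsynonymous A-to-G rate and the second by the synonymous rate, add them, and simulate sampling error. Significantly fewer observed changes would support adaptation overall.

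Because other groups' findings conflict without explanation, he should rerun with species subsets and, separately, a stricter definition of ancestral editing.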